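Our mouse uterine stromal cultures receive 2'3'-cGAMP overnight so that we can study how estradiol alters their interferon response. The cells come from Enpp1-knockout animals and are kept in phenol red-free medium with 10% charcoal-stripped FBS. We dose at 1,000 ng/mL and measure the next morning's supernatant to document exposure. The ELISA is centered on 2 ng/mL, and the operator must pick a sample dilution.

Assuming that serum destroys the dose overnight would understate exposure and overload the ELISA. Stripped FBS can lack ordinary serum's cGAMP-hydrolyzing activity despite retaining most of its protein.

1. Expect close to 1,000 ng/mL in the morning, because these cells supply no ENPP1.
2. Dilute both starting and morning samples 1:500, which brings that concentration to the curve's midpoint.
3. Incubate dosed medium without cells alongside them, and confirm that final divided by starting concentration is near one. Evidence covers only one commercial serum, so repeat this for each lot.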